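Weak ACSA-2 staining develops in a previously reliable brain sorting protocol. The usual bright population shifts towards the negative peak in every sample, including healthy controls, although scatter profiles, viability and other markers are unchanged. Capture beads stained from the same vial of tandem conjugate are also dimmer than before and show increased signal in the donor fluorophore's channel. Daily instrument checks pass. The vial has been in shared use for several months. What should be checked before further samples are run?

Check the vial first, because the tandem has most likely degraded. Dimmer beads with extra donor signal point to failing energy transfer, usually from light, warming or accidental freezing. The beads also argue against a digestion problem, and passing daily checks make an instrument fault unlikely.

- Stain beads and a split control brain suspension with the old vial and a fresh one, using identical concentrations and settings. Restored brightness and a lower donor to acceptor ratio with the fresh vial confirm the diagnosis.
- If both look poor, repeat with fresh buffer, minimal light and no fixative, then ask the core to check the filters and detector settings against an earlier good run.
- Review recent sorts for false positives in the donor channel, since astrocytes may have been discarded if that channel was used for exclusion.

Replace a degraded vial, as extra antibody or adjusted compensation will not reliably restore separation. Titrate the replacement, record new compensation with that same vial, and check background using a fluorescence minus one control. Reset the gate around the bright population, since intermediate events in adult mouse brain can carry neuronal and endothelial RNA. Store the vial dark at 2 to 8 °C, never frozen, and save a baseline bead profile for comparison.

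If the panel allows, plain APC or PE conjugates tolerate shared use better. For an urgent sort, ACSA-2 magnetic beads are a reasonable fallback, although purity is usually lower.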